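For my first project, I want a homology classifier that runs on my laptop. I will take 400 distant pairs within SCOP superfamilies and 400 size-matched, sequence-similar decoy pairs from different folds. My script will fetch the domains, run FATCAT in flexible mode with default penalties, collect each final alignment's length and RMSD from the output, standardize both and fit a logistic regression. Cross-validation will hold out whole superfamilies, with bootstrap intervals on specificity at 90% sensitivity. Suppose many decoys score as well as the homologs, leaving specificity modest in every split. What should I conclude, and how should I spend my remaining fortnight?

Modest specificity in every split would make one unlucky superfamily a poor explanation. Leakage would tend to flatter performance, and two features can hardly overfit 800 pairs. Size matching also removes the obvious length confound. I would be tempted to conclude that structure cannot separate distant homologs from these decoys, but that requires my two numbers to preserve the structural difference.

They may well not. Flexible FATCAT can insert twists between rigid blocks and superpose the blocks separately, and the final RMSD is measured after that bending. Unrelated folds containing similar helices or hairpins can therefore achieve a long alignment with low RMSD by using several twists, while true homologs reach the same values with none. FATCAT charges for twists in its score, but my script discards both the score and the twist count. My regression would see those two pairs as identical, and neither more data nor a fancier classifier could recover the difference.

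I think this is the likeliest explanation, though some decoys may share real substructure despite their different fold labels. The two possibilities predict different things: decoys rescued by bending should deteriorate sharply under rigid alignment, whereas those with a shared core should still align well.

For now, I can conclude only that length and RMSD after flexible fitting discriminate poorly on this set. To learn why, I want a test that changes only the thing I suspect. Can I remove the bending from the score while leaving the residue pairings alone? I can, because the output lists those pairings and I still have the unbent structures. A fresh rigid alignment would choose different residues and might shorten the matches of my most distant homologs, hiding any gain.

Week one therefore goes to a short script that superposes all the flexibly matched Cα atoms as a single body, using the original coordinates and discarding none. Decoys assembled from separately moved fragments should now fit badly, while homologs that share an overall arrangement should suffer less. As a check on the code, pairs with no twists should keep essentially their old RMSD.

In week two I will substitute this RMSD, refit the regression on the same splits and bootstrap the paired change in specificity by superfamily. If it improves clearly, I will keep flexible matching with rigid scoring. Any verdict on the features waits for that result.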